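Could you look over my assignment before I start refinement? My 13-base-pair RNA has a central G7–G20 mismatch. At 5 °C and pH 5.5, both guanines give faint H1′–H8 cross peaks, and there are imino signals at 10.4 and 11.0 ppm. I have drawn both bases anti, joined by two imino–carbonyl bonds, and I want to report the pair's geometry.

Start instead from a Hoogsteen pair swapping between syn–anti and anti–syn. Exchange can broaden away the strong syn NOE, and an exposed imino can survive in cold acid. Bond the anti guanine's imino and amino groups to its partner's O6 and N7, respectively, leaving the syn imino free.

To test this, put N1-methylguanosine at position 7 and record an aromatic carbon–proton correlation spectrum. A trapped syn C8 should lie roughly 4 ppm downfield of helical anti values. The syn imino should vanish while the others barely move. Widespread changes mean the analogue may misrepresent your RNA.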